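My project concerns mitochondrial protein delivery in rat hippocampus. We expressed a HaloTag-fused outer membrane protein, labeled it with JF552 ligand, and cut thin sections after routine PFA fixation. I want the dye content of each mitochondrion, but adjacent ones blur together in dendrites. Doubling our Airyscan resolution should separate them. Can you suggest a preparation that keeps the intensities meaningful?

Expand the sections twofold in pure water, with no digestion or SDS heating. Those standard treatments can free the tagged protein, which is the dye's only link to the gel.

Start with an hour in 0.033 mg/ml acryloyl-X in PBS. Infiltrate on ice for 30 minutes with PBS containing acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each), and 4-hydroxy-TEMPO (20 µg/ml). Cure for an hour at 37°C, trim, and pass the gel through three water baths lasting an hour apiece. Unsoftened brain should roughly double in this formulation, whereas PBS would leave your mitochondria less well separated.

The recipe comes from mouse synapse work, and even in mouse brain not every lab gets intact gels in water. Try a spare rat section first. Look for splits, measure distances between vessels before and after, and compare total fluorescence above background in the same dendrites. If you later want mitochondrial shapes, validate fine-scale isotropy separately.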